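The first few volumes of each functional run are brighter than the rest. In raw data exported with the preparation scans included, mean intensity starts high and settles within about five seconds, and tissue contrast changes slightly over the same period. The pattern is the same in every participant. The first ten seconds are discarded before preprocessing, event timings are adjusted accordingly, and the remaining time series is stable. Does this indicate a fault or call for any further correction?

No, this is normal, and discarding those volumes is the right correction. The first excitation acts on fully relaxed magnetization, so it gives the strongest signal. Later pulses arrive before longitudinal recovery is complete, and the signal falls to a steady state over a few seconds. Tissues have different T1 values and settle by different amounts, which explains the changing contrast, with CSF usually changing most.

Scanners normally hide this by dropping their dummy scans, and you see it because your export includes them. Ten seconds comfortably covers a transient that settles in five, and with the event timings already shifted, you can go ahead with the analysis.

Just keep any physiological or eye-tracking recordings aligned to the new start, and make sure no later step removes the volumes again. Keep the originals too, since the first volume's stronger anatomical contrast can make it a useful registration reference.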